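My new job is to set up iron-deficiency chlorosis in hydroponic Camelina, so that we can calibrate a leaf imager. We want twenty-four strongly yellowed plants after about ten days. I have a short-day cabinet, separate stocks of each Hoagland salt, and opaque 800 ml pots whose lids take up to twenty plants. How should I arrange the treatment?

However many holes I fill, the pot holds 800 ml, so I'd be adding users without adding supplies. Whatever one user takes is then unavailable to another, and an outcome that needs it fades. Rapid test strips can behave this way: when one antibody both detects and captures the target, more detector can give a fainter line, probably by occupying sites needed for capture.

My instinct is that competition would help, since more roots would mop up trace iron. But yellowing seems to need supplies of its own. In Arabidopsis, iron starvation switches on transporters that also import manganese and zinc, which probably aggravate chlorosis. Crowding the plants, or diluting both metals, keeps the leaves greener. If Camelina follows its relative, full lids would cost me the yellow end of my calibration.

I'll therefore plan on few plants per volume: two per pot, or 400 ml each, in twelve pots. Only iron comes out of the recipe, with manganese and zinc left at full strength and all pots renewed together. Since this is a different species, I'll first try two, eight and twenty plants per pot, with iron-fed controls at each density. I'll extract chlorophyll from leaves formed during treatment, and adopt the density that gives the largest drop.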